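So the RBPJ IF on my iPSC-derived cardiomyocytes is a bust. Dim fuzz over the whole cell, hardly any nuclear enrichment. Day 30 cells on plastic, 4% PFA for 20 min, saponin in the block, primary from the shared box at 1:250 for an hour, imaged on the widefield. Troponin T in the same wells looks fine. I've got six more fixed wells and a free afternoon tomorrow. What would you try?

I'd switch to Triton first. Saponin permeabilizes the nuclear envelope poorly, which would explain good troponin with little nuclear RBPJ.

1. Treat five wells with 0.3% Triton X-100 for 15 minutes, keep one with saponin only, and block for an hour.
2. Use four Triton wells for primary at 1:100, 1:250, 1:500 and none. Give the fifth a proven nuclear antibody, such as NKX2-5, and the saponin well RBPJ at 1:250.
3. Incubate overnight at 4°C, or three hours at room temperature to finish tomorrow.
4. Use DAPI and a far-red secondary to reduce autofluorescence from the cells and plastic.

Check the tube too: clone T6709 can track Notch activation and miss RBPJ in resting heart. That may not hold in your cells, so if it's T6709, use the 1:500 well to compare a total-RBPJ antibody such as rabbit D10A4.

If the nuclear control works but RBPJ stays fuzzy, replace the shared antibody with a knockout-validated one. Next time, plate on imaging-grade polymer and use the confocal.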